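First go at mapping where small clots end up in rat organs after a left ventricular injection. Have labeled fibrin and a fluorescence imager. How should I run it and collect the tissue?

I'd start with three rats plus an uninjected control, collect at 10 minutes to limit clot lysis, and image whole organs followed by slices. If you can, mix in about 200,000 fluorescent 15 µm microspheres of a separate color, which show whether delivery worked even if the fibrin disappears.

Sieve the clots to a defined range, say 40 to 100 µm, wash off free dye, and count an aliquot. Around 5,000 to 10,000 in 0.3 to 0.5 mL of saline with 0.1% albumin is a reasonable pilot dose, adjusted for signal and tolerance. Under isoflurane with analgesia, advance PE-50 tubing through the right carotid until diastolic pressure falls near zero, confirming ventricular placement. This route reduces flow to that side of the brain, so use ultrasound-guided puncture if brain distribution is the priority. Resuspend immediately before injecting, deliver over 20 to 30 seconds, and flush with 0.3 mL of saline. Save the syringe and catheter rinse to estimate the undelivered dose.

Under deep anesthesia, take a blood sample, open the right atrium, and perfuse through the ventricle with about 200 mL of heparinized saline at 20 to 30 mL per minute. Collect brain, heart, lungs, kidneys, spleen, liver, gut and some skeletal muscle, rinsing tools between organs. Weigh everything and keep it cold, moist and dark.

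Image on a black background with matching, unsaturated settings, then repeat on 2 mm slices, because whole-organ images favor surface clots. Subtract each organ's control background and report both total signal and signal per gram. Organs absorb light differently, so quantitative comparisons need control homogenates spiked with known clot amounts. Fix some slices overnight in 4% paraformaldehyde for frozen sections.

Similar signal in both kidneys suggests good mixing, while signal mainly in the lungs suggests a right ventricular injection or fragments small enough to pass through capillaries. If your label is red or near-infrared, feed alfalfa-free chow for a week beforehand to reduce gut fluorescence.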